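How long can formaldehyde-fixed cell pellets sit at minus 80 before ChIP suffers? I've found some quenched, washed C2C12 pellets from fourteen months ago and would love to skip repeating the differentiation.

Fourteen months should be fine, and I'd use them. Quenched, washed pellets generally keep for a year or two at minus 80, provided they haven't thawed. Histone marks hold up best, while scarce transcription factors and cofactors are less predictable.

Try one pellet before committing the rest. Thaw it on ice, add lysis buffer with fresh protease inhibitors, and run a short sonication time course, since myotubes can be stubborn to shear. Reverse the crosslinks on an aliquot and look for a normal DNA yield with fragments around 200 to 500 bp. Then do ChIP-qPCR with your intended antibody at two known sites and a negative region, with H3K4me3 alongside as a positive control.

If enrichment looks normal, go ahead. If only H3K4me3 works, try more chromatin per IP and check the antibody on fresh cells before repeating the whole differentiation. Avoid comparing these old myotubes directly with freshly fixed myoblasts, because storage and fixation batch would be confounded with differentiation.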